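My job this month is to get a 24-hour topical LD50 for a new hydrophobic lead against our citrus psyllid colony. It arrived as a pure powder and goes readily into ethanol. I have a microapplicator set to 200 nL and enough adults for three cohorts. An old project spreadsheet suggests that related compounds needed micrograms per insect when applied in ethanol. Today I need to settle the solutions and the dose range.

The vehicle matters most, so I will settle it first. With ethanol alone, I could be measuring poor delivery and calling it low potency, however well the powder dissolves. A little nonionic surfactant can shift an LD50 more than tenfold, probably by helping the compound spread over and cross the cuticle. Those spreadsheet doses may therefore be far too high.

I will dilute 1% (v/v) Tween-80 a hundredfold in ethanol and use that 0.01% solution throughout, including for controls. Delivering 300 ng in 200 nL takes 1.5 mg/mL. Threefold steps in the same vehicle give 100, 33, 11 and 3.7 ng, which I can recenter after a pilot. Each cohort needs about ten chilled adults per dose, treated on the abdomen.

This benefit is documented for very few compounds, and 0.01% may not be optimal. My pilot will include identical doses without Tween-80, plus an ethanol control, before I consider another solvent or a higher range. I want vehicle mortality below 10%, and I will state the vehicle beside the LD50.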